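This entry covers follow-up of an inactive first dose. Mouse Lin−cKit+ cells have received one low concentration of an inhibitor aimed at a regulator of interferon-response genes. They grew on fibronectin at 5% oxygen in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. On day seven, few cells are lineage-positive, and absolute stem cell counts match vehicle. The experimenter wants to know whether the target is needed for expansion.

Go ahead with an ordinary dose escalation. A negative result calls for a change of medium when it comes from albumin-containing cultures such as SFEM, where differentiation and inflammatory cytokines may conceal a need for basal interferon signaling. These cells already grew in albumin-free polyvinyl alcohol medium, so that concern does not apply.

1. Keep the medium and prepare a threefold dilution series extending above the first dose, because that dose may simply have been too low.
2. Match the solvent concentration and donor across wells, so that neither is mistaken for a drug effect.
3. Replenish the inhibitor at each feed to maintain exposure.
4. Count absolute stem cell numbers on days 3 and 7, and record viability to catch general toxicity.
5. Measure target engagement, since unchanged growth means little unless the target was inhibited.
6. Confirm any defect with a second inhibitor to guard against off-target activity. If the target is engaged and yield holds, report it as unnecessary for phenotypic expansion under these conditions.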